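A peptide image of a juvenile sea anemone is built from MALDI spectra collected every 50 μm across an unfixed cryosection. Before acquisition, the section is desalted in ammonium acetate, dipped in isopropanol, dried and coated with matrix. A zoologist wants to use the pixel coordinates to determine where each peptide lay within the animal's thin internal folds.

Coordinates represent anatomy only if tissue stays put. Evaporation creates menisci, each pulling with force 2πrγ over pore area πr², giving pressure 2γ/r. For isopropanol (surface tension γ ≈ 0.02 N/m) and radius r = 100 nm, that is 0.4 MPa, which may tear fragile tissue. Evaporation rate appears nowhere, so the interface itself must go.

Therefore, keep the section submerged in isopropanol, exchange this for liquid CO₂ in a critical point dryer, hold above 1200 psi and 31 °C for 4 min, and depressurize slowly while warm. The benefit is unproven in anemones, so compare cracking and peptide maps with conventionally dried neighbors.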